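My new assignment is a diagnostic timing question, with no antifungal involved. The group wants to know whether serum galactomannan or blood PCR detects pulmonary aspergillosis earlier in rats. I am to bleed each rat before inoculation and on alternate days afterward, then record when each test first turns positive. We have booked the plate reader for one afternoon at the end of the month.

I need the reader sooner. Uninfected rabbits can have persistently high galactomannan; I don't know whether our rats do, so I should look. An already positive rat would hand galactomannan a false early win, and subtraction would not reliably reveal its true onset.

I'll fix a cutoff, provisionally 0.5, and assay during acclimatization. Rats still positive on fresh blood get replaced. I'll repeat within a day before inoculation and read those results before enrolling any, while substitution is still possible. I'll also report how many failed, since that bears on specificity.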